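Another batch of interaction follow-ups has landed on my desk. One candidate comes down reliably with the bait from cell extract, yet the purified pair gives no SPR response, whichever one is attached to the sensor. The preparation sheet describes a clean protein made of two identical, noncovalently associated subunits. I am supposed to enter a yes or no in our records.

Extracts can contain free subunits even when the concentrated, purified protein is almost entirely paired. A site between those subunits would have been hidden in both runs, so I cannot enter no yet. I will tether the candidate sparsely and separate the pairs with a short glycine pulse, working from pH 3 toward 2. Once the immobilized response settles at half in running buffer, I will titrate bait again. Specific binding that grows with concentration means yes, and none means no. If I cannot verify the halving, I will write "unresolved."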